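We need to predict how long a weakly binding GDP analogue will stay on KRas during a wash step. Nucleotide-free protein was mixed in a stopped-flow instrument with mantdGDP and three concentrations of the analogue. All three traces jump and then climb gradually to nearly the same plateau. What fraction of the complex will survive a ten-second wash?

Without rebinding, survival is exp(−koff × 10 s), so everything depends on koff. Late fluorescence comes from protein that becomes available late, either by releasing analogue or by leaving a non-binding state. Kinetic fits suggest that roughly a quarter of empty KRas can occupy such a state.

Removing analogue isolates the second source. Therefore, record an equally long probe-only trace and fit one-step binding numerically. If an extra rise remains, add non-binding ⇌ competent protein, initially at equilibrium, to both binding reactions. Fit all traces with shared constants, then calculate survival from that koff.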